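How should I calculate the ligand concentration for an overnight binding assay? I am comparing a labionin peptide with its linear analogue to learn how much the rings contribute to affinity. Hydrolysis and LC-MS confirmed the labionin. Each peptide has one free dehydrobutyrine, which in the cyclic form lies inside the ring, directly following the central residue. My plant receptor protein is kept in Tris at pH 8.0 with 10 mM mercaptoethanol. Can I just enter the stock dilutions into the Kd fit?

Check first that your cyclic ligand survives that buffer. Labionin can make a neighboring dehydrobutyrine much more reactive toward thiols, despite the bulky quaternary carbon beside it. Local distortion is the likely reason. In warm buffer, you could lose about a third in an hour and most within five hours, while the linear analogue remains intact. Your fit would then compare a thiol adduct with an unmodified peptide and credit the whole difference to the rings.

This behavior is known from only one scaffold, so test your own pair. Hold each at 10 µM in 20 mM Tris, pH 8.0, with 10 mM mercaptoethanol at 37 °C. Measure the +78.01 Da peak after one and five hours. Assuming comparable ionization, the converted fraction is f = adduct/(adduct + unreacted). Both times should give a similar k = −ln(1 − f)/t. Repeat at your assay temperature, and estimate the fraction surviving overnight as exp(−kt).

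If the loss matters, exchange the receptor into thiol-free buffer and verify the ligand's mass after incubation. Merely correcting the concentration is unreliable, since the adduct may bind too.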